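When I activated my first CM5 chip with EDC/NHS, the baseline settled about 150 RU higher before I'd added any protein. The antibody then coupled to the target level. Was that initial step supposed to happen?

Yes, that step is expected. EDC/NHS converts some of the carboxyl groups on the dextran into NHS esters, which adds mass and changes the charge and swelling of the layer. A rise of roughly 100 to 200 RU is typical after a standard seven-minute activation on CM5. The much larger jump during the injection itself is just the refractive index of the reagents. Since your antibody reached its target, there is nothing to fix.

The offset only matters when you work out how much antibody is on the surface. Ethanolamine replaces the remaining esters and washes away loosely held protein, so take your final reading after blocking and compare it with the baseline before activation. A small part of that difference comes from the chemistry, which is negligible for several thousand RU of antibody. For a surface of only a few hundred RU, the rise across the antibody injection is a useful second estimate.

Before collecting data, I would do the following:

- Confirm that the surface was blocked, usually with 1 M ethanolamine at pH 8.5 for seven minutes. The immobilization wizard normally includes this.
- Activate and block the reference flow cell without protein, so that it has similar surface chemistry.
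- Let the baseline settle in running buffer, then run three to five startup cycles, since fresh surfaces tend to drift.
- Inject a near-saturating concentration of antigen to check activity. Theoretical Rmax is the immobilized RU multiplied by the antigen to antibody mass ratio, then by two for an IgG. Getting less is normal because random coupling obstructs some sites.
- Find the mildest regeneration that works, starting with 10 mM glycine at pH 2.5 for 30 seconds, and check that binding holds over five cycles.

For your next chip, keep EDC and NHS frozen as separate single-use aliquots and mix them just before injection, because EDC hydrolyzes in water.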